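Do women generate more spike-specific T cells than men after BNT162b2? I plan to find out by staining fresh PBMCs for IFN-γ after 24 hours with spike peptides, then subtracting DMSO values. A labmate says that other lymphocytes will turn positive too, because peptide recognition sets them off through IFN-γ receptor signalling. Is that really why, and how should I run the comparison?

Yes, that much is settled: their activation requires both peptide recognition through classical MHC and IFN-γ receptor signalling. At 24 hours these bystanders, including MAIT, γδ T and NK cells, account for most IFN-γ+ cells, and they remain after DMSO subtraction. A gap between women and men could then partly reflect bystanders.

Give every sample eight hours instead, with brefeldin A and monensin during the last four, so that only conventional T cells contribute. Calculate each donor's DMSO-subtracted CD4 and CD8 IFN-γ+ percentages, and compare the sexes on those values.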